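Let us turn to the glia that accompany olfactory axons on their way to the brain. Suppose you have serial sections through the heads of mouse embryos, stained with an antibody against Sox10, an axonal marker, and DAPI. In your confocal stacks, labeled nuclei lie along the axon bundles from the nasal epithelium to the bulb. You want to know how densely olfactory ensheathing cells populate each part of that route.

Most people would start by counting the Sox10-positive nuclei along the nerve, and here they would be right.

When would a count like that mislead you? In the olfactory nerve of larval Xenopus, a sox10-GFP reporter labels only a few round, mostly superficial cells of unknown identity, even with anti-GFP enhancement. You need vimentin staining to reveal the fusiform cells that wrap the bundles, roughly 300 per nerve. Results are mixed between labs, so if you work on tadpoles, compare both labels in your own animals.

Our sections, however, come from mouse embryos, where Sox10 is an established marker of developing ensheathing cells, and the antibody detects the protein itself.

So go ahead. Outline the nerve in the axonal channel and divide it into regions. In regularly spaced sections, count each Sox10-positive nucleus once, using DAPI to separate close neighbors. Divide by the nerve volume sampled in each region, and report those densities for each embryo.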